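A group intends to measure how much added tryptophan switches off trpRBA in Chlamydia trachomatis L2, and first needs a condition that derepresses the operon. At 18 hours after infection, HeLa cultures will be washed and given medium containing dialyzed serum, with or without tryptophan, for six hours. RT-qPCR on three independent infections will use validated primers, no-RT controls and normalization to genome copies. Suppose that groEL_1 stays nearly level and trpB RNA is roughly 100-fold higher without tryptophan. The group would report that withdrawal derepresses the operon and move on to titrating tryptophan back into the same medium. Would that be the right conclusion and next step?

Both sets of cultures are washed at the same time and receive the same dialyzed serum, so handling and the loss of other small serum molecules cannot explain a difference between them. That includes any change in iron supply, which can also influence this operon. Tryptophan is the variable that separates the conditions.

Starvation can slow chlamydial replication and alter transcription broadly, which might distort RNA measured per genome. However, six hours allows only a few doublings, far too few for the denominator to produce a 100-fold difference, and such a distortion would also raise groEL_1. Its nearly level signal argues against both a normalization artifact and a general rise in transcription. The no-RT controls address contaminating DNA, the primers are validated, and three independent infections are adequate for an effect this large.

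Residual tryptophan from host pools or protein turnover could have prevented starvation, but the response itself shows that depletion was sufficient. Altered RNA stability could contribute, and the measurement does not separate relief of TrpR repression from other tryptophan-sensitive regulation. Neither undermines the intended statement. A large, selective increase upon removal of the operon's corepressor is what derepression predicts, and the group is not claiming to have apportioned the mechanisms. Likewise, trpB is a reasonable readout because it encodes part of the synthase that this regulation controls.

The remaining question is whether the condition could induce well yet be unsuitable for titration. The bacteria can make tryptophan from indole, but ordinary medium with dialyzed serum provides no meaningful source, and HeLa cells do not produce it. No interferon is being used to induce host degradation of the added tryptophan. Six hours of withdrawal is also unlikely to leave the bacteria unable to respond, and the extent of that response is precisely what the next experiment measures, with about two orders of magnitude available to resolve it.

The conclusion is justified. The group should report derepression and proceed to titrate tryptophan into the same medium as planned.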